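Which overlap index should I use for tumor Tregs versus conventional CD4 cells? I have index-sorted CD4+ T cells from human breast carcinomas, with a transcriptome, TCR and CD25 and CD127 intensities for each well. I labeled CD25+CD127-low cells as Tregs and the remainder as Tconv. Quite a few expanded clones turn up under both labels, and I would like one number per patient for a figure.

Take the CD25+CD127+ cells out of Tconv and give them their own label before calculating anything. Despite their CD127, these cells can look like activated Tregs in breast tumors, and they can account for much of the clone sharing with Tregs. A clone confined to the two CD25+ groups currently counts as Treg–Tconv overlap even if it contains no conventional cell. Deleting the group would hide a possible intermediate, so use your index data to define three: CD25-negative regardless of CD127, CD25+CD127-low, and double-positive.

Then check identity within each tumor. Your working expectation is that double-positive cells express the Treg program (FOXP3, IL2RA, CTLA4, TIGIT, ENTPD1), tumor Treg genes (CCR8, LAYN, MAGEH1, IL1R2) and activation genes (TNFRSF4, TNFRSF9, TNFRSF18), with reduced but detectable IL7R. They should differ from CD25-negative cells and may cluster with Tregs. If they lack that program and are high for CD40LG, TCF7 and ANXA1, a conventional label fits better. Check your Treg gate too, because it can contain FOXP3-poor cells rich in CXCL13, PDCD1 and IFNG whose regulatory status is unclear.

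For the index, use Morisita–Horn: 2Σxy/(Σx² + Σy²), with x and y being each clone's proportions in the groups compared. Plot all three pairings for every patient. Also report the clones found in all three groups, and the fraction of Treg cells whose clone appears in each of the other two. Your original grouping can go in the supplement as a sensitivity analysis.

Finally, compare the sharing with your measured sorting error. An impurity of 1–3% is enough to scatter a few members of a dominant clone into another group.

The supporting expression evidence is limited and comes largely from chemotherapy-treated tumors, so let your transcriptomes decide. Neither shared clones nor pseudotime will tell you which population became which, and Treg-like RNA does not prove suppression.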